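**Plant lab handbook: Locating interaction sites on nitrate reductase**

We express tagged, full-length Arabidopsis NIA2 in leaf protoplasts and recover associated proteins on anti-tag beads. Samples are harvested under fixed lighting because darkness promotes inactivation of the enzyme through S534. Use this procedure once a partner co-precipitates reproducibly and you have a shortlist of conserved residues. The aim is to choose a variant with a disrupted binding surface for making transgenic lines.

The usual first move is to change each residue to alanine and pick the weakest binder. However, a substitution might increase S534 phosphorylation and lose the partner with its binding surface intact, even under fixed lighting.

1. **Verify the position of S534 in your clone.** Numbering differs between isoforms.
2. **Build each candidate both alone and with S534A.** This pairing is what exposes an indirect loss. With wild type and S534A, n candidates require 2n + 2 plasmids.
3. **Process them together and blot for bait, partner and phospho-S534.** The effect is not established for NIA2, so it must be measured. S534A provides the antibody's negative control.
4. **Normalise to recovered bait.** Refer singles to wild type and doubles to S534A, since removing inhibition may shift baseline binding.
5. **Choose folded variants that fail on both backgrounds.** Extra phosphorylation with rescue by S534A suggests regulation, while partial rescue could reflect both roles.
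6. **Assay another partner and nitrate reduction separately.** One interaction tells you neither selectivity nor function.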